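An enzymologist who sees an unchanged protein band will ordinarily assume that nothing has been cut. But when short, blunt DNA activates the protease SPRTN, it mainly trims a tiny piece from histone H1. The trimmed protein can run with the intact one, making a working activator look idle.

A hearing researcher may similarly assign a 40 Hz scalp signal entirely to a sound's 40 Hz loudness fluctuation. Regularly switching the timing between the ears can enlarge that signal, possibly because the response to switching has a harmonic at that very frequency. In both cases, one position on an axis has room for two contributors.

**Exercise**

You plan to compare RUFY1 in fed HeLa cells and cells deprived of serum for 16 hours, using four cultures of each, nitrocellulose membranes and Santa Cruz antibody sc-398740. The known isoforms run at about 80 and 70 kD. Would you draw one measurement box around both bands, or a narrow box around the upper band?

**Solution**

The wide box assumes that everything at an isoform's size is that isoform. A gel cannot promise this, any more than a frequency spectrum can name a signal's source. Short RUFY1 is the expected occupant, like intact H1 or the loudness response, and any other 70 kD protein that binds the antibody will be counted under its name.

If such a protein stays constant and supplies half the control signal, a true halving appears as 0.5 × 0.5 + 0.5 = 0.75. You would understate the effect of starvation.

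Choose the narrow box. With sc-398740 in HeLa lysates, the 70 kD band is known to be non-specific, because RUFY1 knockdown leaves it standing. The other two cases call for a redesigned assay, but here a valid band is already available at 80 kD. Measure it as area × (band mean − background mean), with the lower band outside both boxes. Divide by the loading control and by the fed mean on that blot, and report the change in long-isoform RUFY1.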